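An electron microscope grid with no specimen on it can come away from warm tubulin strewn with microtubules. Its plastic film holds them despite blocking on ice, possibly because warming uncovers fresh sites. Add cell particles, and chance contacts look like biological attachment.

Lignin, a plant polymer used to carry enzymes, springs a related surprise. With few chemical anchors it still binds almost all the enzyme, but little activity survives, probably because its greasy backbone seizes and disables the protein. Both supposed bystanders are taking part in the experiment.

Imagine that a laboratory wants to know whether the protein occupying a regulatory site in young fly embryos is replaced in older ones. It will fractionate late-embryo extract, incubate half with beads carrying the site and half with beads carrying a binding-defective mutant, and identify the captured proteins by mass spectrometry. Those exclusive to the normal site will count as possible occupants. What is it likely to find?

DNA-coated beads are no more aloof than film or lignin. They will probably deliver a crowd of irrelevant proteins, each a plausible successor. The true occupant may also cling to mutant beads and be disqualified. The laboratory could announce a handover that never occurs.

A film can be blocked again and lignin coated, but here the DNA has to stay exposed, so it is the extract that gets cleaned. After about an hour in the cold with competitor DNA, move the liquid from the mutant beads onto fresh normal-site beads, and the liquid from the normal-site beads onto fresh mutant beads. Both samples have now shed sticky proteins, and the control has shed most of the occupant. Incubate again, wash equally and release the proteins with salt. Since this approach rests on a single factor, verify that only the normal-site sample has the binding activity, then rank its proteins against the control by spectral counts and distinct peptides.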